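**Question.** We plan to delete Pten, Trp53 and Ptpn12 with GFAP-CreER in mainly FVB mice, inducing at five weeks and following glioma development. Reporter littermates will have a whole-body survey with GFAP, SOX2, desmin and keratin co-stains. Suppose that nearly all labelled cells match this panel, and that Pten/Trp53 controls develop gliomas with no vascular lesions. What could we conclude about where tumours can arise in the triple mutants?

**Model answer.** One promoter decides which cells are altered, and its reach is being tested only against the cell types already associated with it. Markers are often shared with lineages that nobody examined, whose members then get counted as the expected type. Similarly, beads meant to capture astrocytes from young mouse brain also collect myelin-lineage cells, probably through a shared surface antigen.

Here nothing in the panel identifies endothelium, so a labelled vessel cell could pass for adjacent glia. We would underestimate the possible tumour sources. The controls show only what losing two genes does.

We therefore cannot exclude other lineages. Indeed, one GFAP-CreER line recombines in a small fraction of skin endothelial cells. Pten/Trp53 deletion gives no vascular skin lesions, yet also deleting Ptpn12 gives angiosarcoma in nearly every mouse, potentially forcing euthanasia before gliomas develop.

Before drawing conclusions, add CD31 in every tissue, with uninduced controls, giving priority to head, limb and perianal skin. Find vessels first, then inspect them for reporter. Excluding 0.1% labelling takes about 3,000 negative endothelial cells per site, spread across sections and mice.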